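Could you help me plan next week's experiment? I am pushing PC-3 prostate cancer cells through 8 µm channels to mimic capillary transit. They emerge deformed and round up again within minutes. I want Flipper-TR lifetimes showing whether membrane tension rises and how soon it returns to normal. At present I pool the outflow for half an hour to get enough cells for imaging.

Pooling live outflow gives most cells time to recover. Let it drip into fixative instead, because paraformaldehyde can preserve the elevated lifetime of a cell that was stained beforehand.

Label for 40 minutes at 37 °C with 1 µM probe, then run the chip with the shortest possible outlet tubing. Collect brief fractions into a final 4% paraformaldehyde, leave each for 15 minutes at room temperature, and wash twice. For recovery, hold other fractions for two, five and ten minutes before fixing. Process unsqueezed cells the same way.

Include stained cells fixed in ordinary PBS and others fixed while swollen in half-strength PBS. The swollen group must read higher before you believe any negative result. Evidence for this approach is narrow, and the share of live signal retained is unknown.

Image cell equators on poly-L-lysine glass, matching the time since fixation. From a biexponential fit, report the component with most photons, and inspect the maps for patches that averages hide. Plan to resolve a few tenths of a nanosecond, and don't apply live tension calibrations.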